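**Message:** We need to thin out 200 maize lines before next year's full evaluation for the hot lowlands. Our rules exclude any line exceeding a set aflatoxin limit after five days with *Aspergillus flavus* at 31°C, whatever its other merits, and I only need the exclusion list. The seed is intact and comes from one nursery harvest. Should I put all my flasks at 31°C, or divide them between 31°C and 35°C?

**Reply:** Most people would ask first about unequal seed age, but a single harvest takes care of that.

Comparing varied lines at one setting is a subtler risk, because their order can shift when the setting does. Maize that resists at 31°C can lose its whole advantage at 35°C, where the fungus still makes ample toxin. That is why choosing parents for hot regions takes a second, hotter screen, and some of your survivors may well fail next year's evaluation.

To mislead you now, though, heat would have to change who belongs on your list. It can't, since failing at 31°C excludes a line however it behaves when hot. Put all the flasks at 31°C, use three replicates in each of two runs, and drop the lines over the limit.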